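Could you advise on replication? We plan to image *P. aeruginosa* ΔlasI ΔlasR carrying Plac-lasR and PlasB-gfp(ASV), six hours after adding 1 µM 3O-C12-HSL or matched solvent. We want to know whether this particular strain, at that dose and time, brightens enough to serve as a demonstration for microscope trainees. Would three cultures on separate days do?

Autofluorescence is the usual concern with *Pseudomonas*, but your solvent cells give you that baseline.

Your strain does rely on imported parts, whose performance can change with the host. Plac-lasR can provide no detectable activity in this species, probably through low expression. GFP(ASV) can also turn over slowly, taking hours to plateau, and 1 µM may not saturate. Someone measuring sensitivity could mistake those limits for biology, and would want chromosomal lasR, a time course and a broad dose pilot.

That mistake requires an inference beyond the strain and conditions tested, however, and you are making none. If these cells stay dim for any of those reasons, "unsuitable for the demonstration" is the correct answer. Experience differs between labs, and your experiment is itself the local check.

Go ahead with three independent cultures. Keep exposure settings fixed, compare each with its solvent partner, and accept the strain if the difference is plain on all three days.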